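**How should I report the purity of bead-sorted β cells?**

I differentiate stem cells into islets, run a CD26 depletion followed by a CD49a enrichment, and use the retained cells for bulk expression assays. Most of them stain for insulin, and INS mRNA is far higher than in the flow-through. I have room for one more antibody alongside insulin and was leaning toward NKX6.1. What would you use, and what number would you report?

**Best answer**

Data like yours arise because the beads collect cells by surface markers, whichever hormone those cells make. β cells dominate and give a strong insulin signal, but δ cells can be retained too, sometimes accounting for half or so of the insulin-negative remainder. NKX6.1 would not identify them, and neither would glucagon or SLC18A1, so their transcripts could pass as β-cell expression.

Make somatostatin your second antibody. Seed the cells well apart, counterstain with DAPI and tally several hundred per preparation in four groups: insulin alone, somatostatin alone, both hormones and neither. With all nuclei as the denominator, report insulin alone as estimated β purity and somatostatin alone as δ carryover. Cells with both are polyhormonal.

Reports of this carryover are inconsistent, so find out what your own protocol does. Alongside the counts, run INS, GCG and SST qPCR on the CD26+, CD49a+ and unbound fractions, and see whether SST is highest in the CD49a+ cells. Before calling an important gene a β-cell gene, co-stain its product with each of the two hormones.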